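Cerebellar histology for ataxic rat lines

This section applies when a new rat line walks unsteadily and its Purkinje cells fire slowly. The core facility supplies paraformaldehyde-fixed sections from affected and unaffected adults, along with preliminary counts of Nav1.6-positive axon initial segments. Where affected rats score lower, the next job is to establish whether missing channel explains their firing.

1. Treat the lower count as unconfirmed, even as evidence of reduced levels. Poor detection can affect genotypes unequally, creating a gap that disappears with glyoxal and a better antibody.
2. Perfuse fresh animals with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, because paraformaldehyde probably masks epitopes. Postfix overnight, cryoprotect and cut at 20 µm.
3. Test Nav1.6 antibodies and dilutions on unaffected rats, since glyoxal cannot rescue every antibody. Aim for nearly universal labelling. That benchmark and this recipe come from mice, so verify them in rats.
4. Co-stain for Kv1.2 and locate each segment inside its basket cell pinceau. Ankyrin-G is too plentiful in the granule layer for easy identification. Check that affected rats retain pinceaux.
5. Report each rat's 100 × Nav1.6-positive segments / Kv1.2-identified segments, which keeps the denominator independent of channel staining.
6. Record sodium currents, because matching percentages can conceal impaired function.

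How much the fixative alone helps is uncertain. To find out, vary it while keeping the antibody and landmark unchanged.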